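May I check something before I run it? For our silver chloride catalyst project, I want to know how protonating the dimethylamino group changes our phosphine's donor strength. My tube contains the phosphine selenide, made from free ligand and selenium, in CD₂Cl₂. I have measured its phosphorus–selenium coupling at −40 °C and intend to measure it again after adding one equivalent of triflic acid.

Go ahead with triflic acid. I would switch to cold HCl if the phosphine were bound to silver chloride, where precipitation of AgCl can free phosphorus to take the proton. Your tube holds the selenide and contains no silver, so that cannot happen. Add the acid cold, confirm the N–H and the downfield N-methyl signal, and remeasure the selenium satellite separation at −40 °C. Read it as usual: a larger coupling generally indicates that the parent phosphine has become a weaker donor.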